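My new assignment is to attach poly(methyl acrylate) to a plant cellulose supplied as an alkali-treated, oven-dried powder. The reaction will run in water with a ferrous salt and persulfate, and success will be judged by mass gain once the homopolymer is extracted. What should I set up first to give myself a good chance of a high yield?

My instinct is to guard against oxygen and radical scavenging by iron, but the dry fiber comes first. For mercerized citrus peel cellulose, stirring in water for a day turns a gain of roughly 2% into more than 80%. Once it is soaked, with distilled monomer under a condenser, neither removing air nor dropping iron below equimolar helps. My fiber might differ, but this is the thing to try before touching either. I'll stir 0.5 g in 100 mL of water for 24 h at room temperature and graft in that suspension.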